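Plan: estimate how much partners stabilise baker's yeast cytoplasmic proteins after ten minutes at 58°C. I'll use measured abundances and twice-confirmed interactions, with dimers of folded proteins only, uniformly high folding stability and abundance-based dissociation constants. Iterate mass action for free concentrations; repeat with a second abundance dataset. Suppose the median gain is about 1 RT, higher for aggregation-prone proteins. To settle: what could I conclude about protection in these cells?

A gain of 1 RT is about 0.66 kcal/mol at this temperature, or a 2.7-fold reduction in the unbound pool. It depends on partners being folded and available at their measured abundances.

Is uniformly high stability acceptable here? Near 30°C it would be reasonable, since most proteins are almost entirely folded. But 58°C is above the melting temperature of many yeast proteins, and ten minutes allows extensive unfolding and aggregation and kills most unconditioned cells. Much of the assumed partner pool would be gone, so the model probably overstates the gain. Losses would also differ between proteins, so the advantage for aggregation-prone ones need not survive. The second abundance dataset shares the assumption and cannot test it.

An estimate for 58°C needs protein-specific stabilities, temperature-appropriate affinities and irreversible loss, checked against soluble fractions measured after heating.

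I could conclude only that binding might provide modest stabilisation at growth temperature, favouring aggregation-prone proteins. The result would not establish protection in these heated cells.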